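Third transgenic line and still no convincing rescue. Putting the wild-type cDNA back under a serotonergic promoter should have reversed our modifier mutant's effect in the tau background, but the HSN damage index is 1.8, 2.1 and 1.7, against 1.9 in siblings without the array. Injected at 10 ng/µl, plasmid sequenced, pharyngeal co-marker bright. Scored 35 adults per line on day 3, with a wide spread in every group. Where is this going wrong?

My best bet is that the assay can't yet show a rescue. With that spread, 35 animals could hide a partial effect, and arrays are mosaic, so a bright pharynx doesn't tell me that the HSNs carry or express the construct. Still, three lines averaging the same as their siblings give no hint of one, so I shouldn't just inject a fourth.

First I'll score tau alone beside tau with the modifier, blind, on day 3. That gap is all a full rescue could deliver. With 35 per group I can detect about 0.7 standard deviations, and half a standard deviation needs about 65. Meanwhile I'll rebuild with SL2::mCherry after the cDNA and compare red HSNs with those of array-negative siblings. I should also check that my promoter fragment drives expression in HSN, since some short tph-1 fragments don't.

The next possibility is that the gene is needed elsewhere or earlier. The tph-1 promoter only comes on strongly in HSN late in larval development, and the modifier could act in other neurons, muscle or hypodermis. The quickest test is a genomic fragment or fosmid with the native regulatory regions, which also covers my having picked the wrong isoform. If that rescues, I'll try the cDNA under its own promoter, then rab-3, myo-3 and dpy-7. If expression is weak, I'll go up to 25 to 50 ng/µl, checking for toxicity in wild type.

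If the genomic copy fails too, I have to question the allele. A dominant or dominant-negative change may not be rescued by extra wild type, which scoring heterozygotes should flag. Or the effect comes from a linked background mutation. Correcting the lesion by CRISPR, or recreating it in the clean tau strain, would settle that.

So the parental comparison and genomic injections come first. If mosaicism keeps the results noisy, I'll move to a single-copy insertion.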